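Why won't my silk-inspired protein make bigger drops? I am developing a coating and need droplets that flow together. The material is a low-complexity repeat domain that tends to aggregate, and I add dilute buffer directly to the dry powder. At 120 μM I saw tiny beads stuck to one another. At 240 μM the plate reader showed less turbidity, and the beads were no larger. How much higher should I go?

**Best answer:** Turbidity depends on droplet size as well as number, so a low reading can occur far above saturation. Concentrated sticky domains can stall as tiny, nonfusing droplets, so try going lower. Dilute twofold with the same buffer and watch for several minutes. Bigger drops and more cloudiness would support this explanation, which is not established for your material. Then screen twofold steps upward from the lowest concentration that gives droplets, keeping final pH and sample age equal. Pick the sample where contacts most often merge, and expect a narrow window.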